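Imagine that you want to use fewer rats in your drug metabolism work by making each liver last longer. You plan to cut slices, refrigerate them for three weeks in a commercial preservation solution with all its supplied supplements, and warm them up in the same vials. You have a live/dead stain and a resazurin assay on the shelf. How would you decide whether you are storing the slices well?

Start by reading what those supplements are. TiProtec, for example, includes the iron chelators deferoxamine and LK 614. In human lung slices stored cold for three to four weeks and rewarmed in that solution, they lower metabolic activity measured with Alamar Blue, which is your resazurin assay. A stain can miss a severalfold difference, because it only asks whether esterases work and membranes hold.

For rat liver, treat that penalty as a possibility. Chelators protect many cell types from cold injury, so you want evidence before giving them up.

Take slices from one liver, measure their baselines, and store triplicates for the full three weeks in three ways: without chelators, with them, and with them washed out before rewarming, which is an untested remedy. Don't shorten the trial, because two weeks can hide a later loss. Run the dye assay when you would normally add your drug, subtract blanks and divide by baseline.

If liver shares the penalty, the chelator-free slices will read higher than those rewarmed with chelators. Adopt the most active condition, and keep the chelators if the results are similar.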